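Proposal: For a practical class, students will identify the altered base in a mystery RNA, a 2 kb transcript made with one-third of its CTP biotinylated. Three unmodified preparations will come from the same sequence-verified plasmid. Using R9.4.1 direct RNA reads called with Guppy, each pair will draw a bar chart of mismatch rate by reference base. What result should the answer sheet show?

Review: Template mutations masquerading as modifications would be the usual concern, but all your samples come from one verified plasmid. I am more troubled that the exercise sorts errors into four bins as though each were read separately and equally well. Where readings overlap, the shakiest category can collect errors that originate next door.

Here about five nucleotides contribute to the signal together, and the shakiest category is U, often miscalled as A or C even in plain RNA. Expect the U bar to grow most, probably because modified cytidines push nearby marginal calls into error. Students who follow the instructions perfectly are likely to answer "uridine", even after subtracting the control bars, since the increase itself lies there.

The sheet should say that pooled mismatches can peak at U when the modification is on C. Have students subtract the mean control error rate at every position, sort the differences, and tally the reference bases of the top and bottom 100 sites. C should be overrepresented at the top, compared with both the bottom and the full sequence. Confirm this on your template before term, and have the class rank one control against another, where the enrichment should vanish.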